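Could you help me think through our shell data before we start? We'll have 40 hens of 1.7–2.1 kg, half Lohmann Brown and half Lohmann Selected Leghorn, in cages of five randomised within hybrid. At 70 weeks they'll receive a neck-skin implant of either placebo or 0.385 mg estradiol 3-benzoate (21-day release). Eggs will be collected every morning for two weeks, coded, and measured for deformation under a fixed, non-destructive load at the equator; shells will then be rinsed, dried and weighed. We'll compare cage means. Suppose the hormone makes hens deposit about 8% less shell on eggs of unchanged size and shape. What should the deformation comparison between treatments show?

With egg size and shape unchanged, 8% less shell means a shell roughly 8% thinner, assuming similar density. Deformation under a fixed load reflects stiffness, which for a curved shell loaded at a point scales roughly with thickness squared. That gives about 18% more deformation, or about 9% if the dependence is closer to linear.

Handling and the implant wound could disturb laying or shell formation for a few days. However, placebo hens undergo the same procedure, so stress would have to affect the treatments very differently to cancel an effect this large. That is unlikely with a small neck implant. The hybrids may also differ in baseline stiffness, but randomising within hybrid balances this, and you can include hybrid as a block when comparing your eight cage means.

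You should therefore see greater deformation in the estradiol cages, by roughly 10–20%, alongside lower dry shell weights. For illustration, a placebo mean of 70 µm would become about 77–84 µm. The two-week average could be a little lower if the shell reduction takes several days to develop, but the direction would be the same.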